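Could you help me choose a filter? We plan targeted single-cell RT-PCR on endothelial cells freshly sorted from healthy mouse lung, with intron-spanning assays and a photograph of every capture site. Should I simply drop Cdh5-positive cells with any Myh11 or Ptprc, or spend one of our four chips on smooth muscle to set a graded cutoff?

Genomic DNA is the usual fear with presence calls, but your intron-spanning assays cover that.

An absolute veto does give me pause, since it can wipe out real cases of an atypical kind. The pocket finder FTMap misses many real drug sites in membrane receptors when held to a score devised for soluble proteins. For that to happen, though, the wanted cases must commonly break the rule. Aortic endothelial cells can: all may carry faint Myh11, so there you judge its level against smooth muscle and confirm identity with other genes from both lineages.

Your cells come from lung, where strict Myh11 exclusion works, so take the simple route. Keep single cells expressing Gapdh, Hprt and Cdh5, and drop those with detectable Myh11 or Ptprc. Expect roughly four in five to pass lineage filtering, and use all four chips for endothelium.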